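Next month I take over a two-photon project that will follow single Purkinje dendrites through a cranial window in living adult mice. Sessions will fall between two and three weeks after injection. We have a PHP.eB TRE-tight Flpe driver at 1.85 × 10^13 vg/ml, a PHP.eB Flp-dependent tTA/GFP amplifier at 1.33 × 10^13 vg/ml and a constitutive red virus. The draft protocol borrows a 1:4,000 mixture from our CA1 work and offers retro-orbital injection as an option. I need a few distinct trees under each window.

A window shows me only a small patch of cerebellum, so the driver dose matters most. Ratios of 1:10,000–1:1,000 label up to roughly a tenth of infected CA1 cells, whereas Purkinje cells are that sparse at about 1:30. At 1:4,000 I could be implanting windows over almost nothing. The cell types might differ in promoter activity or TRE leak, or the virus might spread and enter cells differently, and I have no reason to prefer one account.

The retro-orbital option goes, because these vectors label almost nothing by that route, even at 1:3. Here is my pilot.

1. I will mix 3 µl of undiluted amplifier, 1 µl of tenfold-diluted driver and 1 µl of twofold-diluted red marker. This gives 1:30 by stock volume and is my first choice, though there may be a better dose. With different titres I would have to adjust the volumes.
2. I will make 1:300 and 1:3,000 using hundredfold and thousandfold driver dilutions, leaving everything else alone.
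3. I will inject 250 nl locally, with one mixture per pilot mouse.
4. At three weeks I will count green Purkinje cells as a fraction of red ones. Plenty of red with little green points to too little driver, while little red points to the injection.
5. I will check whether I can follow each arbor separately, looking at both the edge and the centre, where labelling will be denser. At 1:30 I expect some interneurons, which I must exclude, but no granule cells.
6. If we want to save amplifier, I will repeat the best mixture with a tenth as much and unchanged driver and marker doses. Should labelling get dimmer or sparser, the amplifier stays concentrated.

I will schedule the window cohort only after this pilot, using the ratio that gives separable trees.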